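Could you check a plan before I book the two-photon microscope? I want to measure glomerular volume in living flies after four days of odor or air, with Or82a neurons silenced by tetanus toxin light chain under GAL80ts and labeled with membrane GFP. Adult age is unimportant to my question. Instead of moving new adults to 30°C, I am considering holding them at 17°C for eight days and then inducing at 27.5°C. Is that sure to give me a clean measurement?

A hasty result could credit silencing for a small glomerulus that is really injured. The toxin can damage these axons even when expressed only in adults, so full induction at 30°C is risky under any microscope.

No, your gentler schedule is not sure to work, although it is a sensible start. Older flies and cooler induction appear to fare better, but the evidence is anecdotal and some damage may remain.

Rear at 17°C and follow your plan, starting odor or air at the shift to 27.5°C. Take inactive-toxin flies through every step. At the microscope, confirm in a parallel group that projection neurons have lost their response to this input. Collect stacks that include the incoming axons, and have someone score their integrity and the glomerular volume blind. Keep volumes raw, because normalizing within genotype conceals baseline shrinkage.

Damage in both genotypes points to heat, overexpression or genetic background. Damage with active toxin alone calls for older flies or cooler induction, followed by another transmission test. If the axons are intact and output is blocked, keep the schedule.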